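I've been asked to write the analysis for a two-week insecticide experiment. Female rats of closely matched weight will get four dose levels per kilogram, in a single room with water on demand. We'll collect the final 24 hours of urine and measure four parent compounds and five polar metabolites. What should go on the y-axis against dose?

Body size is the obvious complication, but the matched weights take care of it. My instinct is to plot concentration times volume, though that means compensating arithmetically for something the protocol already evens out. An imperfectly measured factor only helps if it cancels more variation than it introduces.

These rats probably won't differ much in dilution over a full day. They will still differ in uptake and metabolism, which volume can't fix, and in how completely their urine is caught. I could end up understating how well urine reflects dose.

Amounts can fit worse for most of such a panel, and the little evidence there is gives polar metabolites a few hundredths of R² at best. So concentration goes on the axis. I'll record volumes, check them against dose, and fit amounts alongside for each analyte. I'll change over only where bootstrapping rats within dose groups shows a persuasive gain.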